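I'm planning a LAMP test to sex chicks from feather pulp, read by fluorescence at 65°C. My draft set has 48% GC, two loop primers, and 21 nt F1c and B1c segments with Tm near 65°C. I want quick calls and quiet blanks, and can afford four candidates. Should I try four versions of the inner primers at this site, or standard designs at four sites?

Before you order, notice that two of your segments work by folding back onto their own strand, yet were sized as though they had to catch a separate molecule. A tethered partner is always nearby, so that calculation probably understates how well they hold. The spare bases may just give primers more ways to misfold or stick together.

Those segments are F1c and B1c. Four standard designs would all keep them long, so you could discard good sites as slow or dirty without seeing them at their best.

Stay at this site. LAMP at 65°C is often faster or cleaner with both stems trimmed from their 5′ ends to about 12-17 nt. Leave everything else alone and order pairs near 17, 15-16, 14 and 12 nt, aiming for stem Tm values of 57, 52, 47 and 40°C. The optimum varies by set, so run all four for 90 minutes with replicate positives and blanks. Grade each by its worst blank and take the fastest in the cleanest grade. Change sites if none is clean.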